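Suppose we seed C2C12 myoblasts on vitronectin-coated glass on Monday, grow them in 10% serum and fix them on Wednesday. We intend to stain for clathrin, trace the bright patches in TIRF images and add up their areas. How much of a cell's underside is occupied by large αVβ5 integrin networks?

The two days on vitronectin matter first, because an image can only contain structures that have had time to form. Write the measured area as

M = p × A × c,

where p is the fraction of cells with networks at fixation, A is their mean network area, and c is the fraction of that area your stain reveals.

Start with p. Vitronectin gives focal adhesions at one day, small plaques around four and networks by about ten. They may come earlier, but on Wednesday p could be near zero. On fibrillar collagen I, these cells form networks within one to three days. The step we assume is that the coating causes this difference. That is likely, but the timings are not like for like, and clone or β5 overexpression may contribute. Collagen delivers by day three without overexpression, which is all we need.

Next take c. About four-fifths of network area has no clathrin, so tracing clathrin gives c ≈ 0.2 even when networks are plentiful. The procedure must raise both factors.

To raise p, mix rat-tail collagen I, 10× DMEM and 10× reconstitution buffer 8:1:1 on ice, and check for a pH near 7.4. Try 3–4 mg/mL stock first, with a final 26 mM sodium bicarbonate and 20 mM HEPES. Spin at 9,000 g for 3 minutes at 4 °C. Spread very thinly on chilled coverslips, since TIRF reaches only 100–200 nm. Allow 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂. Keep wet, seed in DMEM with 10% serum and fix at 72 hours.

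To raise c, outline interconnected structures positive for αV and stonin1 and negative for vinculin, excluding plaques and retraction fibers by shape. Use β5 knockdown and Matrigel as negative controls, confirming that Matrigel's suppression lasts beyond 24 hours.

Fix the collagen cultures on Thursday and report outlined area divided by cell footprint. Separately, report clathrin-positive area inside the outlines divided by outlined area.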